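An airway toxicologist would assume that repair inhibitors tolerated by cell monolayers are also safe for differentiated cultures. From my reading, they aren't: for unknown reasons, the same dose raises DNA breakage in controls, crowding out the damage from a test chemical.

Worm researchers have a similar difficulty with L-glucose. Since it can't be metabolized, it seems an ideal osmotic control for ordinary glucose. But it can trigger the same response, making a real glucose effect look small.

What I take from both is that a helper reagent can mimic the treatment. Now for my own job.

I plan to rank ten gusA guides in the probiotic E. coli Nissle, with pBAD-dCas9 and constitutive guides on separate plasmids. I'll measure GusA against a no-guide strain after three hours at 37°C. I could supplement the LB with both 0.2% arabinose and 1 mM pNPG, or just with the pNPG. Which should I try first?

Arabinose is my helper reagent. In BL21(DE3), that dose suppresses GusA, probably through catabolite repression. If Nissle behaves similarly, my control will sit near the floor and I'll underrate every guide. Adding another comparator, as one would for worms, wouldn't recover the range.

I'll begin with pNPG alone. Promoter leak can deliver about 100-fold knockdown from a single plasmid in BL21(DE3), though I can't assume that for my strain and two plasmids. I'll check that pNPG strongly induces the control and that a few likely guides pull it back down. If none does, I'll work upward from very little arabinose, stopping before control activity falls.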